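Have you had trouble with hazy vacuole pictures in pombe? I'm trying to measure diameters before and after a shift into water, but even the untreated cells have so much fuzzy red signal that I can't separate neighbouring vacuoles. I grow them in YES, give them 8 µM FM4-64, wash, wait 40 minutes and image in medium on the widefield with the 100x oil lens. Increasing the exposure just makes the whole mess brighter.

My best bet is out-of-focus light. Pombe in YES has dozens of small vacuoles packed into a cell about 4 µm thick, so widefield superimposes their rings, and longer exposure brightens the blur too. Take z-stacks at 0.2 to 0.3 µm spacing, without saturating pixels, and deconvolve them. Measure each vacuole in its sharpest equatorial plane, since projections merge neighbours. Use a No. 1.5 coverslip coated with soybean lectin to keep cells still and against the glass.

The next suspect is background from YES and leftover dye. Wash twice before the chase, then rinse and image in EMM, which fluoresces much less. Give cells time to adjust, ideally by growing them in EMM, because changing medium can itself alter vacuole size.

The chase may also be a little short, leaving dye in endosomes. Your 8 µM is reasonable, so try a 20 to 30 minute pulse followed by 60 to 90 minutes shaking in several millilitres of fresh medium at 30°C. Use log-phase cells and skip any that glow uniformly, as those are usually dead.

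To tell these apart, focus through one field. Rings that sharpen in turn within a glowing cell suggest optical blur, brightness between cells implicates the medium, and small moving dots suggest an incomplete chase. Then look at cells after 30 minutes in water. If even those large, fused vacuoles are fuzzy, clean the objective and check the oil for bubbles.

If deconvolution isn't enough, move to a spinning disk or Airyscan for both conditions. Untreated vacuoles are often only around half a micron across, so some will remain unresolved, and measuring only the clear ones will underestimate the change in water.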